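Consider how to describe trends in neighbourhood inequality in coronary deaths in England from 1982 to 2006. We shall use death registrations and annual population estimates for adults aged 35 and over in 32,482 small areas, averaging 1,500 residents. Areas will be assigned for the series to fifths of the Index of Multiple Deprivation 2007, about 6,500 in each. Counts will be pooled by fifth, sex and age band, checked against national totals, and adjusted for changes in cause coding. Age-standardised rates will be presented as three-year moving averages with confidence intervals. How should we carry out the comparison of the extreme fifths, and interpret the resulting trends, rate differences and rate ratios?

Applying a 2007 classification back to 1982 deserves some thought, because neighbourhoods change and residents move. Misclassification could understate early inequality and exaggerate later widening. To create the trend, however, many areas would have had to move a long way in rank. England's geography of deprivation is persistent, and each fifth pools about 6,500 areas, so the distortion should be modest. Selective migration may contribute to the gap, which limits causal claims but leaves the description of places valid.

The index also contains a health domain that includes premature mortality, introducing some circularity. That domain carries only 13.5% of the weight and correlates strongly with the others, so removing it should change little. Repeating the comparison with the income domain would check this.

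Your design is sound for its purpose. For each sex, standardise both extreme fifths directly to the same population, and report their rates, the difference (most minus least deprived) and the ratio, with confidence intervals. Estimate annual percentage declines from unsmoothed rates, since adjacent moving averages share data, and show age-specific results and the middle fifths too.

With coronary mortality falling steeply, I would expect large declines in both groups, a narrowing rate difference and a widening rate ratio. For illustration, falls from 600 to 300 and from 400 to 160 per 100,000 shrink the difference from 200 to 140 while raising the ratio from 1.5 to 1.9. Report both: absolute inequality would have fallen, while affluent areas improved proportionally faster.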